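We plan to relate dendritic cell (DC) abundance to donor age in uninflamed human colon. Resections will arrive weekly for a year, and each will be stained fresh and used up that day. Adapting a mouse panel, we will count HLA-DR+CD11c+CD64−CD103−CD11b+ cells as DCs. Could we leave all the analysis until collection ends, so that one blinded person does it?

Look at some pilot samples first, because your definition of the cell is crossing into another species. A marker combination excludes only the alternatives that it was tested against, and untested ones may be swept into the count. Something similar affects B cell assays: bacterial sugar probes intended to find cells recognising one capsule also stain others, probably because the sugars bind a second kind of receptor.

Your possible intruders are CD64− macrophages. If present, they would inflate DC numbers, and their changes with age could be mistaken for a DC trend. By year's end you would have no tissue to restain.

In mouse colon, about 30% of the conventional CD103−CD11b+ gate is CD14+. It contains CD26+ DCs and CD26− macrophages lacking CD64, F4/80, CD88 and CX3CR1. Excluding CD64 therefore leaves macrophages in, while excluding CD14 takes DCs out.

Neither that proportion nor those assignments is established for humans. Record CD14 and CD26 separately from the first specimen, and sort the resulting populations in your pilot. Candidate macrophages should be vacuolated and strongly phagocytic, and DCs dendritic and weakly phagocytic. Fix your gates on that evidence, then schedule the blinded analysis.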